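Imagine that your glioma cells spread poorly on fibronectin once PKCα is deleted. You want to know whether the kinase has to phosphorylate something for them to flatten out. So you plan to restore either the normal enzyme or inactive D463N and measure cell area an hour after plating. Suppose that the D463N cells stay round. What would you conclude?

It's tempting to say that spreading requires catalysis, but you haven't shown that. D463H is just as inactive, yet in U87MG cells it is dephosphorylated and degraded after stimulation much like wild type, while D463N lags behind. A mutation can take away more than activity. Not every lab gets the same result, so look in your own cells. Plate both mutants beside wild type and empty vector, with equal, roughly endogenous amounts of protein. Then let the mutant that is regulated like wild type count most in your verdict.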